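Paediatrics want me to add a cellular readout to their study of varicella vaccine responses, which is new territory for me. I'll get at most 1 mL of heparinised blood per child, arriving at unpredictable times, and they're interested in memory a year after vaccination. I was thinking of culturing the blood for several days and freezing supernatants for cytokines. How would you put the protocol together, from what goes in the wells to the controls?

Your plan suits these samples, since diluted whole blood needs little volume and several days of culture picks up memory well. I'd run it for six days with IFN-gamma as the main readout.

1. Prepare plates in advance with 100 µL per well of stimulus at twice the final concentration, and store them sealed at -80°C. Use round-bottom 96-well plates and RPMI with glutamine and antibiotics. No added serum is needed.
2. Include triplicates of inactivated VZV lysate, matched uninfected cell lysate, medium alone and PHA at 5 µg/mL final. Low-endotoxin recombinant gE and IE63 or IE62 at 5 µg/mL final are useful extras, with an irrelevant protein made the same way as their control. I'd choose proteins because peptide pools can give little IFN-gamma in long whole blood cultures, probably through degradation. This may not hold in every lab, so if you want pools, pilot them at 1 µg/mL per peptide against protein, with a matched DMSO control.
3. Keep blood at room temperature and set it up within about eight hours, recording the delay. Dilute it 1 in 5 in medium and add 100 µL to each thawed well. That uses 20 µL of blood per well, so 24 wells take about half your sample.
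4. Incubate at 37°C in humidified 5% CO2, with sterile PBS in the outer wells to limit evaporation.
5. Collect about 150 µL without disturbing the cells, and freeze it in two aliquots at -80°C.
6. Measure IFN-gamma by ELISA, subtracting the matching negative control. Keep the spare aliquot for IP-10 or a multiplex panel.

Before using study samples, titrate the lysate on a few immune adults and compare harvests on days five to seven, which also tells you whether you can work around weekends. Expect vaccinated children to respond more weakly than naturally infected adults. Buy one antigen lot for the whole study.

Ask for pre-vaccination samples, or some from unvaccinated seronegative children, to set your positivity threshold, and record any chickenpox exposure. Treat a sample with no response to either PHA or antigen as uninterpretable. If VZV responses are barely detectable in the pilot, try a final blood dilution of 1 in 5 with fewer conditions.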